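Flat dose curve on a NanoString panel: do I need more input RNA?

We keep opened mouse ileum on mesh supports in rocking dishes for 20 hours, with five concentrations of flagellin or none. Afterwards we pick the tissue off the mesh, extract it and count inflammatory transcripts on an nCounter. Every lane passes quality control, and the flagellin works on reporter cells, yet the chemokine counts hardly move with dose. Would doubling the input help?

More input cannot recover cells that stayed in the dish. Ileum loses villi during a culture that long, and an induction may be detectable only in those loose fragments. Your lanes pass because the remaining wall supplies ample housekeeping RNA.

Make two samples per dish. Chill it, remove the tissue, and gently wash tissue, mesh and dish with cold PBS. Combine the washes with all the medium, using wide-bore tips. Try 500 × g for five minutes at 4 °C, extending the spin if fragments still float. Confirm villi under a microscope on a trial run. Lyse the sediment straight away and extract the tissue in another tube.

Resist merging them to save lanes. If villi contribute a share w of a transcript at baseline and induce it F-fold, the mixture shows about 1 + w(F − 1). A hypothetical sixfold rise with w = 0.1 becomes 1.5-fold.

Also give every dose matching segments from each mouse, with or without a Peyer's patch. Villi from segments with one may react more, distorting your curve. Flagellin's responding compartment needs testing, so plot both fractions.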